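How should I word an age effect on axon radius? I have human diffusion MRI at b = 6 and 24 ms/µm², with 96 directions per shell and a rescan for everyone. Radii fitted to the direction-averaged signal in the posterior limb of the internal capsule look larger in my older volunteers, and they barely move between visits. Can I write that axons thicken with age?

If only axons contribute, the spherical mean (SM) and spherical variance (SV) of your shells must return the same radius. Stable rescans cannot test that, because unwanted signal repeats too.

Fit order-six spherical harmonics with a Rician likelihood, taking SM and SV as the order-zero and order-two norms over the unweighted signal. Pool coherent voxels until SNR is around 100, as noise inflates SV. Then evaluate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). In κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio, G and δ are pulse amplitude and duration, and D₀ ≈ 2.5 µm²/ms.

Compare the paired differences with your rescan differences while varying parallel diffusivity D∥ over 2.0–2.6 µm²/ms. A stubborn offset means you should present both as effective MR radii.

Even an increase in both would not establish thicker axons. Round cell bodies drop out of SV, but real glial processes are imperfectly isotropic and can enlarge both estimates, typically SM more. How much they contribute in living tissue remains unsettled.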